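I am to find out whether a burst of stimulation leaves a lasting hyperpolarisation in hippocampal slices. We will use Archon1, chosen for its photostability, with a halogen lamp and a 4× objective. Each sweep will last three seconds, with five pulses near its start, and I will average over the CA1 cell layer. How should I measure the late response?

I will be assigning all the light from a piece of tissue to one molecule. But a detector adds together whatever falls in its band, so anything else there can supply the result I am hoping for. Microbiologists meet this when estimating dipicolinic acid in spores by ultraviolet absorbance: unidentified material absorbs too, and a mutant with almost none can look normal.

My extra contributor would be the slice's autofluorescence. If it fades, the trace will finish below its starting level, which with Archon1 is just how hyperpolarisation looks. I could discover an afterpotential in a slice that has none.

The protein's reputation is no protection, because it comes from single cells under strong lasers and does not predict drift in lamp-lit tissue. On limited evidence, I should expect a 4–5% fall per sweep, roughly twice ArcLightD's. Background is the probable source, though nobody has established that.

So in every field I will interleave unstimulated sweeps of identical length and illumination, subtract their average from the stimulated average, and divide by resting fluorescence. I will apply the same correction to a separate unstimulated sweep, which should come out flat. Only a late dip clearly larger than that residual will count.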